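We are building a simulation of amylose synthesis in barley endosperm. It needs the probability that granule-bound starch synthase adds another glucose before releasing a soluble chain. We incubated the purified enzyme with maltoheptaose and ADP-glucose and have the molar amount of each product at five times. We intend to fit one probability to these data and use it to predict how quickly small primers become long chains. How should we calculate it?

Estimate the probability separately for each degree of polymerization (DP), adding reactions on DP8 or longer and on maltotriose. The barley enzyme looks distributive on short chains but appears processive from about DP8, where activity roughly triples. One value fitted at DP7 could misrepresent both sides of that boundary throughout your simulation.

To see why, suppose the enzyme releases every chain after one addition. Each length is formed from the preceding one and consumed at its own rate:

dc(n)/dt = k(n−1)c(n−1) − k(n)c(n).

Here c is molar concentration and k is the relative rate at subsaturating acceptor. Let the first product react r times faster than the acceptor. As conversion rises from zero to a small fraction x, that product averages x/2 of the pool, so about rx/2 of products are extended again. Poisson statistics assume r = 1. At DP7, your fit would therefore count faster reuse of released chains as retention. However, rx/2 vanishes at zero conversion, whereas true retention persists. This gives the procedure.

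1. Locate the jump by measuring initial rates on every available length, using coupled ADP detection with 10 mM acceptor and 1 mM ADP-glucose. Lower the acceptor concentration if necessary to obtain k.
2. Run DP8 to DP10 acceptors and maltotriose separately, each at 5 mM with 7.5 mM ADP-glucose. Include soluble starch synthase I as a distributive control.
3. Sample from a few percent conversion until donor depletion. Exclude later samples, because ADP can drive reversal.
4. Integrate the equation, holding k constant beyond the measured lengths and then varying that assumption. Compare at equal glucose incorporation, looking for an excess tail while acceptor still exceeds its first product.
5. Extrapolate the fraction of products with multiple additions to zero conversion. The intercept estimates the chance of continuing after the first addition to that acceptor.

Expect about one half at most. The threshold is inferred from product profiles without direct evidence of retention, and amylopectin may change it, so vary these inputs in your endosperm predictions.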